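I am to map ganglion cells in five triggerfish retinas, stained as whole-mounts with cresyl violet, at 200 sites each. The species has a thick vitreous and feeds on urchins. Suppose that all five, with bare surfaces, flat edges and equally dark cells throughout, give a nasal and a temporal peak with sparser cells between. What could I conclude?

I would be inferring scarcity from a signal that depends on something getting through. Obstruction can mimic absence, as when a porous membrane between cultured cells hides lipid transfer, possibly by retaining large carriers.

For that to happen here, something must leave cells too pale to count. Vitreous stuck along the central meridian can do so, and probably turns continuous streaks into low, separate patches while sparing the periphery. But in the supposed slides the surface is bare, and cells between the peaks are as dark as any. Well-stained cells lying far apart are what true low density looks like, and the pattern recurs in five retinas.

I could therefore accept two real specialisations. I would keep the coefficient of error below 0.1, resample each peak at half the grid size, and calculate acuity from the higher one as usual.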